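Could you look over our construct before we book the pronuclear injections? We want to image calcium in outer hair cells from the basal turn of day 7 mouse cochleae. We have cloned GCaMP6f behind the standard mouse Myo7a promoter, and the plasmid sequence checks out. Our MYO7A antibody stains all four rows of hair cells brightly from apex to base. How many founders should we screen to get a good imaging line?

Your target is the basal turn, where this promoter is essentially off in outer hair cells, so extra founders are unlikely to help. It follows only the canonical Myo7a isoform, which is strong in inner hair cells and weak in apical outer hair cells. Your antibody also detects other MYO7A, apparently made from another start site. Replace the promoter before injecting. One option is CAG, a loxP-flanked stop, GCaMP6f and polyA, crossed to Atoh1-Cre. Then confirm sensor expression in basal outer hair cells at day 7, scoring them separately from inner hair cells.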